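Had I skimmed today's reading on cholesterol export, I'd have taken a large release from stimulated macrophages to mean a busy ABCA1 transporter. That expectation comes from human serum. With mouse serum the transporter contributes little, possibly for want of its preferred acceptor. The general trouble is that a familiar proportion survives in our heads after the material has changed.

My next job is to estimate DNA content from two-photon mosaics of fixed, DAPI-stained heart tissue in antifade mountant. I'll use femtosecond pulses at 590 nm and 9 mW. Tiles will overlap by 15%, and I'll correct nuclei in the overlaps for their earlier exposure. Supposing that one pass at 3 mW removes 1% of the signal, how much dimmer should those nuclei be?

I was about to cube the power ratio. But that rule comes from other fluorophores, just as the transporter's reputation comes from another species. It predicts 27 times the fading rate, or about 24% lost per pass. If the real loss is much smaller, my correction would create stripes of nuclei with apparently extra DNA.

The cholesterol story only tells me to doubt the rule. What is known of mounted DAPI near 590 nm, from limited measurements and without an explanation, is that its bleaching exponent exceeds 1 but not 2. Tripling power should speed fading 3–9 times, so I expect nuclei about 3–9% dimmer after one earlier pass. The cubic correction would leave them at least a fifth too bright.

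Even that range is too loose to correct with. I'll scan fresh fields repeatedly at 9 mW in the same mountant, allow for laser drift, and use the measured loss per pass.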